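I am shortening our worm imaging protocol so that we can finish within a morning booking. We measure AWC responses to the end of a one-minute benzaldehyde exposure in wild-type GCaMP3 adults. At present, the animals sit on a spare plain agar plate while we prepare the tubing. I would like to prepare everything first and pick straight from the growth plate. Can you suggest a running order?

The rises you record come from worms that have gone hungry while you prepare the tubing. Remove that wait and you should expect an essentially flat mean, since food deprivation is a prerequisite for the usual response. Start the morning by transferring worms to plain agar, and set up while they wait. Stagger transfers so that each has equal time off food at stimulation. Shorten that time only after piloting shorter waits in separate animals. Results elsewhere are inconsistent, so compare immediate picks against your current routine before changing it.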